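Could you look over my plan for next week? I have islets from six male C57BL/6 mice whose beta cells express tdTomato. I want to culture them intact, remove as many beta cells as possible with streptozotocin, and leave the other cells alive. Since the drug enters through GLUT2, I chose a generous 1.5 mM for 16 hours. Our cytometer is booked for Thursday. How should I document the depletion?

Change the dose first. At 1.5 mM for 16 hours, expect nearly every cell to die, including non-beta cells. GLUT2 uptake gives selectivity only within a narrow window, probably near 1 mM. That estimate rests on limited work from one laboratory, so find your own window.

Rest the islets for 24–48 hours. Give 70–100 per dish vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved streptozotocin for 16 hours, then photograph them to check for disintegration. Disperse with trypsin and add back the supernatant, which holds shed dead cells. Use a viability dye brighter than beta-cell autofluorescence, and add counting beads to check that recovery is similar.

After excluding debris, count living beta, living non-beta and dead cells. Leave the dead unclassified, because they lose tdTomato. Express each living group as a percentage of all cells, dead included, and divide by its vehicle percentage to get relative survival.

Choose a dose where beta survival drops and non-beta survival stays near one. If both drop, go lower, even if some beta cells remain.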